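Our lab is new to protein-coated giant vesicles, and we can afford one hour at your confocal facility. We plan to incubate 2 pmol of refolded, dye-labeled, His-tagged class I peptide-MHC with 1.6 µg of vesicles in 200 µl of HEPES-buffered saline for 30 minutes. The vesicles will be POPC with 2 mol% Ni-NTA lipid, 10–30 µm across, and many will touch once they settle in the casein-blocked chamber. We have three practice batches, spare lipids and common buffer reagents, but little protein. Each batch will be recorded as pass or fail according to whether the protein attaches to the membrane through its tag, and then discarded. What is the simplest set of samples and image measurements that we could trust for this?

A bright rim would show that your protein reaches the membrane, but not that the tag holds it there. The dye could associate with lipid, or partly unfolded MHC could stick, so you need a control that disables nickel binding.

Capacity looks adequate. At about 760 g/mol, 1.6 µg is 1.6/760 µmol, or 2.1 nmol of lipid. With 2% Ni-NTA and half facing outward, that gives 2,100 × 0.02 × 0.5 = 21 pmol of sites for 2 pmol of protein. Casein might compete for nickel, but that would tend to cause a false failure rather than a false pass.

Which control disturbs least? Plain POPC changes the surface charge and requires another preparation. Imidazole at eluting concentrations could deflate the vesicles osmotically. A few millimolar EDTA strips nickel from the same batch with little osmotic effect, and class I MHC needs no metal to fold. Weak nickel binding by native histidines is unlikely to matter at your protein concentration.

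Contacts could also mislead you, because two apposed membranes can look twice as bright, and protein might accumulate there or be excluded. Free membrane avoids that ambiguity.

Split each batch into two 100 µl samples, each with 0.8 µg of lipid and 1 pmol of protein. Pretreat one with 2 mM pH-matched EDTA for 30 minutes before adding protein, and finish all incubations before your booking. Six samples allow ten minutes each.

Choose about ten vesicles per sample in transmitted light, and take equatorial images at identical, unsaturated settings. Measure rim intensity minus nearby solution, using only stretches that touch nothing. Pass a batch if most vesicles have clear rims and the median signal falls by at least 80% with EDTA.

I expect good batches to show even rims that EDTA nearly abolishes, and I am fairly confident that this comparison will suffice.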